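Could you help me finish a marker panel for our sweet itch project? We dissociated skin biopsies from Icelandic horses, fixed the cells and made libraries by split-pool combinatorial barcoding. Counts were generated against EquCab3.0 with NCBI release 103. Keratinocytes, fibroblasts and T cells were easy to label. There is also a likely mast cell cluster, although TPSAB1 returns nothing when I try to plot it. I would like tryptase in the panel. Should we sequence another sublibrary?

Hold off on sequencing, because you may already have the counts. That annotation appears to list tryptase as RET. A naming error follows the reference onto any platform, and neither extra reads nor a search of unnamed loci will fix it.

1. Confirm the cluster with FCER1A, MS4A2, GATA2, HPGDS and LTC4S.
2. Order its markers by fold change and look for an unlikely name near the top, especially RET.
3. Translate that entry's coding sequence from the files used for counting, and align it with human tryptases. This is the deciding step. Tryptase should match closely, retain the histidine, aspartate and serine triad, and run to about 275 residues. The actual RET kinase is around four times as long.
4. Use `FeaturePlot(obj, features = c("RET", "MS4A2", "FCER1A"))` to check that all three mark the same cells.
5. If they do and the protein fits, add it to the panel as "tryptase (annotated as RET)" and update your gene mapping.

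Keep the label at "tryptase", since this indirect identification does not separate TPSAB1 from TPSB2.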